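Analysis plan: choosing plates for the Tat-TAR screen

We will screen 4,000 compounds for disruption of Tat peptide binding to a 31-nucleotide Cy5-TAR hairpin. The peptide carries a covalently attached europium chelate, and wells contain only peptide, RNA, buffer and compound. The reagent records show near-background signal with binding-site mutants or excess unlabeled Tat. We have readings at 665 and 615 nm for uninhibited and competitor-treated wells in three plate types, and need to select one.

Choosing by signal strength can mislead when biotin-streptavidin detection or a long RNA adds signal that survives binding-site mutations and competition. Here the donor is attached directly, the hairpin is short, and the records show specific, displaceable binding. Routine optimization is therefore appropriate.

We will calculate each well's 665/615 nm ratio. For each plate type, we will compute Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from the uninhibited and competitor-treated wells. Screening will proceed with the existing reagents in the highest-scoring plate, provided Z′ exceeds 0.5.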